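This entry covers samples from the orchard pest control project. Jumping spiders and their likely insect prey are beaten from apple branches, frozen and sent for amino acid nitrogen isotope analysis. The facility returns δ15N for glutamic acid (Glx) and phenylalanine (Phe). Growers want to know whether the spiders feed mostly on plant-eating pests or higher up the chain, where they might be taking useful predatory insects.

1. Count the spider's own step separately. With D = δ15N_Glx − δ15N_Phe, its trophic position is 2 + (D − β − 1.89) / 7.64. Spiders appear to add just 1.89‰ to D, so assuming 7.64‰ throughout loses about 0.75 levels. A spider eating many predatory insects could then pass for a pest specialist.

2. Set the producer difference, β, to −8.4‰, because apple is a C3 plant. If aquatic insects fly in, use 3.4f − 8.4(1 − f), estimating the algal protein fraction f independently.

3. Score insects as 1 + (D − β) / 7.64, because they fractionate normally. Do not force pests to level 2, since omnivory can raise them.

4. Compare spiders with prey. They should sit about one level above their average meal, so a larger gap above pests suggests intermediate predators.

5. Subtract the lowest prey's D from the spiders' D to check the constant, whose support is thin. This gives a noisy upper bound, and values far below 7.6‰ argue against ordinary enrichment.

6. Report uncertainty, including ±1.39‰ on the spider term. Flag likely cannibalism, because extra spider steps are undercounted.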